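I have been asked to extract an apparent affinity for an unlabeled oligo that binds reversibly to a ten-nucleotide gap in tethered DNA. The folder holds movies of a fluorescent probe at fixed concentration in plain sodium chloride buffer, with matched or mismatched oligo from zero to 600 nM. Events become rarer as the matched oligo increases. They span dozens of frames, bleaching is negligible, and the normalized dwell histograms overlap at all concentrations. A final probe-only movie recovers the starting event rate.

The main job is to fit arrival rate against oligo concentration with the ordinary site-blocking model. I would hesitate if visits became briefer as the oligo increased. That can happen without a toehold, most clearly with short gaps in crowded, high-magnesium buffer. Results across labs are inconsistent, so each system needs its own dwell check. Mine is already in the folder: the histograms coincide through 600 nM, and neither frame time nor bleaching is hiding a change. The oligo is leaving bound probes alone.

I will calculate each molecule's arrival rate f as its event count divided by its total dark time. Then I will fit f = f₀/(1 + C/K), where C is oligo concentration, f₀ is the rate without oligo, and K is the apparent dissociation constant. The matched and mismatched series get separate fits, with uncertainties from resampling molecules. If the mismatch barely lowers the rate, I will give only a lower bound on its K.

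One shared dwell time is enough, and I can report the decline as competition for vacant gaps.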